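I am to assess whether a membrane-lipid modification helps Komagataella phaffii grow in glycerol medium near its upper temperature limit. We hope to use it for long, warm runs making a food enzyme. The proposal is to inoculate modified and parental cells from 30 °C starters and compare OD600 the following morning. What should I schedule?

The runs will be long, yet the test covers only the first hot day. That mismatch hides the benefit of Kluyveromyces marxianus ERG1 in CEN.PK-derived Saccharomyces cerevisiae in YPD at 40 °C, where densities separate only at the third daily passage. My yeast may or may not show a delay, but daily transfers are the sensible first approach.

I'll keep both strains at a temperature that slows the parent, recording OD600 and resetting to 0.1 in fresh medium every 24 hours. I'll schedule about seven passages, confirm that the readings have steadied, and compare the strains then.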